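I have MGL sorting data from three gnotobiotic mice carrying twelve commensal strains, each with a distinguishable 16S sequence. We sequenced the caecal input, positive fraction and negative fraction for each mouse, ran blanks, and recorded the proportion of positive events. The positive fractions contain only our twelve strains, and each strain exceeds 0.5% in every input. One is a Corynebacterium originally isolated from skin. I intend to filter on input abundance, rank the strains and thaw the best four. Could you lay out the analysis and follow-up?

A positive fraction forms as cells carrying enough fluorescent lectin cross the sorting gate. A strain's share of that fraction therefore reflects both how common it was and how readily it stained. In a complex community, a very rare binder can be invisible in the input yet appear after every sort, as can an intact contaminant that binds. An input filter would lose these organisms, so they would need their own unscored list for culture.

Your positive fractions contain only the twelve strains, and all twelve are well measured in every input. The filter cannot remove a candidate, so follow your original plan.

1. Require detection in all three inputs and abundance above 0.1% in at least two. Every strain passes, including the Corynebacterium, whose source has no bearing on its score. Inspect the blanks as routine quality control.

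2. For each strain and mouse, estimate binding probability as f × p / u. Here f is the proportion of events that were MGL-positive, p is the strain's relative abundance in the positive fraction, and u is its relative abundance in the input.

3. Average across mice and rank the means. Plot them against input abundance to check that the order does not simply track how common the strains are.

4. Thaw and grow the top four, using the stocks that colonised the mice, since related strains may carry different glycans.

5. Measure staining by flow cytometry at the sorting concentration of MGL and across a titration. Include unstained cells and, if you use a detection antibody, cells given that antibody alone.

6. Require the signal to fall with 100 mM GalNAc and, in another tube, with 10 mM EGTA. Count staining that resists blocking as nonspecific.

If a highly ranked strain fails to stain, record the result as inconclusive. Its surface in broth may differ from its surface in the caecum.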